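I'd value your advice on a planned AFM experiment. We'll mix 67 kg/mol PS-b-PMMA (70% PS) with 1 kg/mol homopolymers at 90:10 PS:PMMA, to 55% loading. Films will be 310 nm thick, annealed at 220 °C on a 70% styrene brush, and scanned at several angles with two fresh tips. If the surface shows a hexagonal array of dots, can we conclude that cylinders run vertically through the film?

Tip artefacts needn't trouble you, given the two tips and rotated scans.

Your conclusion would, however, rest on the top surface plus an assumption about the bottom one, carried over from unblended material. When much of a film consists of very short chains, they probably build up against the substrate and rewrite its preferences.

Your additive is mostly PS, which would be well served by a continuous PS matrix against the brush. The brush thus offers no reason to read dots as the ends of standing cylinders. At 81% PS overall they could be spheres, and you would be reporting channels that don't exist.

So no, the image wouldn't establish it. A 70% styrene brush orients neat cylinders vertically, but in these heavy blends you should expect cylinders to be horizontal and lamellae mostly vertical, even in films this thick. Image a cross-section to distinguish spheres from continuous cylinders. Also collect grazing-incidence X-ray patterns from low loading upward, so that you can identify the primary peak, q*. If the dominant in-plane peak sits near 0.87q*, read it as evidence of cylinders lying down only if the cross-section rules out spheres, whose ordered layers can give a similar peak.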